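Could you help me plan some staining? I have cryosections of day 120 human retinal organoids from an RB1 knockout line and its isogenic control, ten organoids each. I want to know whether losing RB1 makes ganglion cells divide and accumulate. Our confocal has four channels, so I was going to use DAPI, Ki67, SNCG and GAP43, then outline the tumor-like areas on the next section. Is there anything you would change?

Replace GAP43 with a cone-lineage marker on every counting section. Proliferating cone precursors in these knockouts can stain for SNCG and transcribe GAP43, so both markers could agree on the wrong identity. Ganglion cells could then appear to expand while their share falls. An outline from the next section cannot identify individual cells.

Start with DAPI, Ki67, SNCG and RXRγ. Some normal ganglion cells express RXRγ, so if it excludes neurons in your controls, try CRX or OTX2 and confirm that it labels your tumor-like cells.

Score through z-stacks, assigning SNCG cytoplasm to its own nucleus. Count SNCG-positive, cone-negative cells as candidate neurons, and tally double positives separately. For each genotype, divide double positives by all SNCG-positive cells to measure contamination. Divide Ki67-positive candidates by all candidates for the cycling fraction. Report numbers per organoid too, since tumor growth dilutes percentages.

Check any cycling candidates with a further panel containing the progenitor marker VSX2. This scheme has not been benchmarked, so compare it with single-cell RNA sequencing if you can.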